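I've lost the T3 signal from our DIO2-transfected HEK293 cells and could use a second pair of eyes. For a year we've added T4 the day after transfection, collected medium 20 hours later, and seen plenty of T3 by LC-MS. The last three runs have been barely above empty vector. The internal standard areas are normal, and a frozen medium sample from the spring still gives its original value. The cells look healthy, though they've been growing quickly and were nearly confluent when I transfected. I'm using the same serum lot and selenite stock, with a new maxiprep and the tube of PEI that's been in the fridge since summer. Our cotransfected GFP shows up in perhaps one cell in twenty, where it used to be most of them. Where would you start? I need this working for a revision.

Start with the transfection, since 5% GFP is enough to explain the lost T3.

1. Replace the PEI, my first suspect after months in the fridge. Use fresh 1 mg/mL stock at about 3:1 PEI to DNA by mass, and freeze aliquots.
2. Transfect at 60 to 70% confluence, because crowded cells transfect poorly.
3. Check the maxiprep's concentration and run a diagnostic digest, since poor DNA can drag down GFP too. Reprep if doubtful.

One plate comparing old and fresh PEI with old and new DNA at both densities will separate these by GFP in 24 to 48 hours. Add T4 as usual so the best wells also confirm conversion.

Given the revision, include Lipofectamine as a ready fallback. If everything stays dim, test for mycoplasma and thaw early-passage cells.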